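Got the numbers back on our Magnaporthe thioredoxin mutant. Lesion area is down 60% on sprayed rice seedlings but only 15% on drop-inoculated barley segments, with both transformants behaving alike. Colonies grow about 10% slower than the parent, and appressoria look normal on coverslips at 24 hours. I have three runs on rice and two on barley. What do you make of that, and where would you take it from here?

It looks like a real virulence defect, probably in penetration or early invasive growth. Both transformants agree, and 10% slower growth is unlikely to explain it all. Cut barley under a concentrated drop is permissive, so I wouldn't claim host specificity yet.

Next I'd inoculate rice sheaths, scoring penetration at 24 to 30 hours and cell-to-cell spread at 48, with about 100 appressoria per replicate. Normal-looking appressoria can still fail, so check turgor by glycerol cytorrhysis if penetration is low. If hyphae stall inside, stain with DAB and try rescue with about 0.5 µM diphenyleneiodonium, which would implicate host oxidants.

Meanwhile, start complementation and spray intact barley alongside rice to separate host from method. Your existing images may help too: fewer lesions suggest failed entry, while smaller ones suggest restricted growth.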